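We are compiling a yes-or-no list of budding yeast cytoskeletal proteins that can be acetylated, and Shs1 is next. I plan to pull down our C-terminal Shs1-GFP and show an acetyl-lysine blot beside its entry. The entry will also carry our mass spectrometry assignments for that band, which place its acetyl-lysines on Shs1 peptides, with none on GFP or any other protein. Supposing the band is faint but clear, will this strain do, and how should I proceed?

Pulling down the tagged target is the usual approach, and its weakness is that it can understate acetylation. Shs1 with C-terminal GFP or triple-HA gives much less signal than untagged Shs1, so measuring the native level requires leaving it untagged and purifying through Cdc11-GFP.

Your list, however, asks only whether Shs1 can be acetylated, and your peptide assignments tie the signal to Shs1 itself. A weakened positive is still a positive, so your strain will do.

Prepare cold lysates from the fusion strain and an untagged control, and incubate them with anti-GFP beads. Rinse the beads three times with 1 mL of ice-cold buffer containing 300 mM sodium acetate and 0.5% NP-40. Resolve the eluates on a 7.5% gel, loading plenty, and probe duplicate lanes for acetyl-lysine and GFP. Look for the acetyl-lysine band at the fusion's position and its absence from the control. With that band, even a faint one, label the blot as Shs1-GFP and enter Shs1 as a yes.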